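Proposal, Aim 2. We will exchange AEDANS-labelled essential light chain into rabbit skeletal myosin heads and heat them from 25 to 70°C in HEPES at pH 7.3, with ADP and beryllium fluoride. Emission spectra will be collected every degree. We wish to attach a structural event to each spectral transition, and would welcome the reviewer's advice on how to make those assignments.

Review. The reporter sits on a component that is held in place only noncovalently, so it may finish the experiment on a separate molecule. A component that leaves does not necessarily hand its probe to the solvent. Its own surface becomes the probe's environment, and may be either more or less polar than the assembly was.

Here that component is the light chain, and the limited spectra available put its emission near 491 nm when bound and 486 nm when free. You should thus anticipate a blue step, which readers will be tempted to call burial in denatured protein. It more likely reflects the chain leaving the heavy chain as the regulatory domain melts.

Please base the assignment on measurements of the free labelled chain. Record its spectrum beside that of the complex before heating, to establish what release looks like at your site. Then heat each at 1°C/min, exciting at 365 nm and following I450/I535. The chain alone should show no step. Finally, cool aliquots taken during the complex's run, spin them at 140,000 g for 20 minutes, and look on gels for light chain that stays soluble after the heavy chain pellets. If these agree, describe the step as probable dissociation.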